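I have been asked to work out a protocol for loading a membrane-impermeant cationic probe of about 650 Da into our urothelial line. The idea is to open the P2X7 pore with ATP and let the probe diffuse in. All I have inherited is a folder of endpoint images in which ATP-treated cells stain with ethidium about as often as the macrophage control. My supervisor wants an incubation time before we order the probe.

Any incubation time assumes a large pore, and these images cannot establish one. Cells can admit little ethidium ions as often as macrophages do yet shut out something nearer my probe's size. I will first film ethidium and the bulkier TO-PRO-3 in separate wells of both cell types for at least 20 minutes, using vehicle and ATP with or without a P2X7 antagonist. Comparing onset times will expose any lag the endpoints concealed. If both dyes enter and the antagonist blocks them, I can pilot the probe. If TO-PRO-3 enters macrophages alone, I should postpone the order.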